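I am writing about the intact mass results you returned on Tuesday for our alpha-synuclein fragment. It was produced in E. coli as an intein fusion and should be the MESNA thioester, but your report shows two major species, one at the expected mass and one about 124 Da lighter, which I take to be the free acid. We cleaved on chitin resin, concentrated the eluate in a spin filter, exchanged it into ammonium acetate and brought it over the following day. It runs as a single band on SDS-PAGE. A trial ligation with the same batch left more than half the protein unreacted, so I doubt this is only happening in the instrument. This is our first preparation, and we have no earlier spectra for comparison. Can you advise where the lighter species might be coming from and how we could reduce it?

A loss of 124 Da does match the free acid, and your ligation supports its being present in the sample. Most likely the thioester hydrolysed during cleavage or the subsequent day of handling. Hydrolysis increases with pH, temperature and time, so a standard overnight cleavage at pH 8 to 8.5 is my first suspect, followed by storage in ammonium acetate, which buffers poorly near neutrality. The two forms would run together on SDS-PAGE.

Please also check the fragment's last residue. Aspartate and glutamate thioesters hydrolyse particularly readily because the side chain attacks them, and they can give isomeric ligation products. If you have either, I would move the junction, ideally to follow a glycine or alanine. Cleavage inside the cells also produces acid, but thorough column washing should remove that.

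For the next preparation, cleave overnight at 4 °C with 100 to 200 mM fresh MESNA in phosphate or HEPES at pH 6.8 to 7.0. Leave out Tris and DTT, which can both consume thioester. Cleavage will be slower, so check the beads on a gel and collect a second eluate separately if necessary. Concentrate cold and ligate the same day. If you need to store it, desalt by reversed-phase HPLC in 0.1% TFA and lyophilise, which synuclein fragments generally tolerate well.

To locate the loss, bring us aliquots taken at elution, after concentration and after buffer exchange, each immediately acidified to about pH 3 with formic acid and frozen. Free acid in the first sample points to the cleavage conditions or the junction, whereas a rising proportion points to handling. If hydrolysis persists, add your cysteine partner during cleavage, or cleave with hydrazine to make a stable hydrazide that you can activate just before ligation.

The acid in the present batch will not revert with more MESNA, but any remaining thioester is usable. I would ligate it promptly with excess partner and separate the product by HPLC or ion exchange.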